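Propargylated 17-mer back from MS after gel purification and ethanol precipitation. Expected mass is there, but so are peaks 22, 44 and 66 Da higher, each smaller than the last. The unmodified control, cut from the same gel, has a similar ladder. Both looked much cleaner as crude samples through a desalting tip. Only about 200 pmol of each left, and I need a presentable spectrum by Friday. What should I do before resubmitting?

Those are sodium adducts, probably from the elution or precipitation salt, so your RNA just needs desalting.

1. Take 50 pmol of each, trying the control first, and bind it to a wetted C18 tip equilibrated in 0.1 M triethylammonium acetate (TEAA), pH 7.
2. Wash five times with TEAA to displace sodium, then three times with water.
3. Elute in 5 to 10 µL of 50% acetonitrile. Use MS-grade solvents and plastic, since glass sheds sodium.

For MALDI, ask for diammonium citrate in the matrix. Submit early enough for a second try. If the ladder persists, treat another aliquot with a few ammonium-form cation exchange beads, which is safer than reprecipitating so little. Next time, elute and precipitate with ammonium acetate.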